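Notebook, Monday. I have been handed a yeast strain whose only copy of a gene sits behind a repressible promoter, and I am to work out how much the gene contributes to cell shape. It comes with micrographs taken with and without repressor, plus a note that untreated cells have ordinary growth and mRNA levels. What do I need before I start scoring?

A strain with a replaced promoter can be partly mutant before any repressor is added, even when growth and mRNA look normal. Scoring only these images could therefore hide much of the gene's role. I need to image the wild-type parent and a native-promoter add-back alongside it, all with and without repressor. I'll look first at untreated over wild type, then multiply by repressed over untreated to get the total effect. If untreated cells are already misshapen and the add-back corrects them, that defect counts toward the gene's role too.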